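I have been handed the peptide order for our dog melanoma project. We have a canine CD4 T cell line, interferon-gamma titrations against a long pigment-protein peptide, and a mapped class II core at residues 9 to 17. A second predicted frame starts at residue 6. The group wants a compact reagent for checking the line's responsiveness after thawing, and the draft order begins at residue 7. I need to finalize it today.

A quick approval could give us a weak reagent that makes healthy cells look impaired. Starting at 7 removes the other frame's first anchor, but leaves only two residues before our core. The next two native residues can contribute severalfold to potency, and glycines would only partly replace them. I will start at 5 and tolerate the overlap, since cutting may cost more than competition. This default comes from narrow mouse evidence, so I will titrate both versions against the parent and go shorter only if EC50 and maximum repeatedly hold.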